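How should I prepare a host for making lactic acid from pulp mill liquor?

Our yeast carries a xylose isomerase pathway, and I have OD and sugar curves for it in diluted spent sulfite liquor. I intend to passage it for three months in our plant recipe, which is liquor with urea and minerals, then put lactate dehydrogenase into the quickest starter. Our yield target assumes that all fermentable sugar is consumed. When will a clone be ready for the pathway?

It is ready when it finishes the xylose in concentrated plant medium, and your schedule may never produce such a clone. The yeast takes hexoses first, acetate next and xylose last. If lean cultures stall early, passaging probably rewards only survival and a quick start. You could end up with a tolerant host that misses your yield target. Some lines grown dense with yeast extract keep using xylose on the cheap recipe, so I would proceed as follows.

1. Supplement most lines, say four of six, with 10 g/L yeast extract. Give the rest 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements.
2. Begin at 10-20% liquor, buffered with 50 mM potassium hydrogen phthalate because acetate uptake raises pH. Add 20 g/L xylose below 30% liquor, and 10 g/L from there to 50%.
3. Inoculate each passage at OD600 0.1 or less. A heavy inoculum can ride out the inhibitors without adapting.
4. Transfer when growth flattens, confirming that the xylose is gone. If a line keeps stopping low with xylose left, branch it into extract.
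5. Strengthen the liquor whenever lag and final density cease improving, aiming for about 90%.
6. Test isolates from every line in concentrated plant medium, where some extract-evolved clones may grow badly. Choose on residual xylose and final biomass ahead of lag. Growth on clean xylose medium does not show that a clone will use it in liquor.
7. Add your pathway to the best hosts and recheck tolerance, since a production pathway can lengthen the lag.

The support for this approach is narrow, and the split of lines is untested. Measure xylose at the plateau in your plant recipe as you go. If it is already being finished, you may not need the extract.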